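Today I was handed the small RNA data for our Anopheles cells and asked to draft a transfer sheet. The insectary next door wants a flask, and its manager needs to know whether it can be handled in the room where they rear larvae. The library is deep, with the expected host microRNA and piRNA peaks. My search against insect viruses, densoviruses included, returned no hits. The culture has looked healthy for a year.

The room decision depends on whether there is virus in the flask. What have I actually measured? I have the products of host silencing, and a densovirus can persist without contributing any. Even if this line makes viral piRNAs elsewhere, our stock might not. A healthy year tells me little, since carriers often look normal, and extra depth cannot find RNAs the cells never produce.

So my draft will say that infection is undetermined, and the flask stays here while I test it. I will random-prime cDNA from total RNA and amplify two densovirus regions and a ribosomal protein transcript, with positive and water controls. I also need untreated, DNase and RNase aliquots, plus tubes without reverse transcriptase. An enzyme-dependent band after DNase means transcripts, while a band after RNase means DNA. If only one region amplifies, I will try others, in case it is an integrated fragment.

A confirmed positive overrules my search and keeps these cells away from the larvae. A controlled negative lets me write "densovirus not detected," which covers only the virus I tested.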